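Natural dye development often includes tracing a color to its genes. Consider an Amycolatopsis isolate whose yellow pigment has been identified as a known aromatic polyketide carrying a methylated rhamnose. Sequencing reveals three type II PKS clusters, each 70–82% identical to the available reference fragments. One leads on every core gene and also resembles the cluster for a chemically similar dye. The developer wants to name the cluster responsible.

At this level of identity, rankings provide only a shortlist. Core enzymes remain similar while final products diverge, and the producer may have neither the highest scores nor a database link to a similar compound.

Begin with what makes the pigment distinctive. Query the whole genome by tblastn with characterized rhamnosyltransferases and sugar O-methyltransferases, such as those of the elloramycin pathway. Favor full-length hits lying together over scattered weak ones. Then inspect their neighborhood for a ketosynthase, chain length factor and acyl carrier protein.

A cluster holding both sets is the provisional source of the entire dye, even if it ranked last. Retaining the leader as the backbone source adds a partnership that nothing requires. Reserve that explanation for a missing function or experimental evidence. Where candidates share the decorating genes, location cannot decide between them.

The evidence for this rule is limited and varies among laboratories. Verify each assignment by comparing all candidates' expression in colored and colorless cultures, then deleting and complementing the ketosynthase gene that follows production.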